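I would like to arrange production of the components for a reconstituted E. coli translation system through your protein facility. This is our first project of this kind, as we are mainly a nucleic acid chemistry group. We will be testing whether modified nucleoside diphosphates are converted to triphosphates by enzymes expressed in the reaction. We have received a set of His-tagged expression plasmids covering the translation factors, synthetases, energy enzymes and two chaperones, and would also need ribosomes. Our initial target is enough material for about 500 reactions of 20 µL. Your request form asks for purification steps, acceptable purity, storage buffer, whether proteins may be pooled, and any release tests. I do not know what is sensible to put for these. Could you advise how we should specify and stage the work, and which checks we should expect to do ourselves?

Specify low background nucleotide conversion as your main requirement, because traces of host nucleoside diphosphate kinase (NDK) could mimic your enzymes even in preparations that look pure. If either chaperone is trigger factor, leave it out, since translation doesn't require it and it can retain NDK activity despite stringent repurification. Should an enzyme need it to fold, use a batch that tests clean.

On the form, I would put:

- Purification should be two nickel affinity passes with high-salt, nonionic detergent washes, then ion exchange or gel filtration if needed, using fresh resin and handling NDK last. Ribosomes need sucrose cushions and two washes with 0.33 M KCl and 1% Triton X-100, then buffer exchange.
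- Purity should be at least 90% by SDS-PAGE.
- Storage should be in 50 mM HEPES pH 7.6, 100 mM KCl, 10 mM magnesium chloride, 1 mM DTT and 30% glycerol, aliquoted at -80 °C. Ribosomes take their own buffer.
- Pooling is allowed only after testing, with individual samples retained. Energy enzymes and chaperones stay separate.
- Release tests should cover concentration, a gel, NDK and RNase activity and ribosomal RNA integrity.

Start with a 50-reaction pilot, benchmarked against a commercial kit since extensive cleaning can lower translation yield, then scale to 15 mL to allow for losses. Ribosomes, at roughly 50 to 75 mg, and EF-Tu dominate the workload. Buy tRNA, and ribosomes too if the facility is new to them, though these may still need washing.

Expect to test GFP expression, titrate magnesium and measure background conversion yourselves. Incubate natural and modified diphosphates with ATP and each stock, then the assembled mix without NDK or template, and analyse by HPLC or LC-MS. Test creatine kinase and myokinase first, since they may accept your analogues.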